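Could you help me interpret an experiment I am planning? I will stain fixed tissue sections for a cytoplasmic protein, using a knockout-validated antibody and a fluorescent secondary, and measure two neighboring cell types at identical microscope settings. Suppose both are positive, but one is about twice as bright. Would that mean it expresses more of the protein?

That alone would not establish it. In parvalbumin reporter mouse retina, two stains can mark the same cells yet disagree about which are bright, so check for this risk in your tissue. Co-stain reporter-free sections with an independent second antibody, and exchange the fluorophores on another section to distinguish reagent effects from detection effects. Using the same cells, calculate each stain's background-subtracted ratio between the two types. If the ratios match, you have support for higher expression. Until then, call the result labeling intensity and state your antibody and detection setup.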